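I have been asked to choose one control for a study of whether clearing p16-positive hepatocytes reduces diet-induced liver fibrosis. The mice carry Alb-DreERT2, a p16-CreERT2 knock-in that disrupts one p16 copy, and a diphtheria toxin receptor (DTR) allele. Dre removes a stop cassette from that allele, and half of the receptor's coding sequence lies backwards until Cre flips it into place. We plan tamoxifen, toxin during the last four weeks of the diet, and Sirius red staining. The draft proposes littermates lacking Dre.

Before approving this, I should work out what each driver does alone. Omitting the tissue driver is risky when an intact receptor gene sits behind two stops. Alb-DreERT2 then leaves most hepatocytes relying on one cassette, and slight read-through could let weeks of toxin produce scarring that Dre-negative controls never develop. Support for that mechanism is limited, but with such an allele I would favor Dre plus DTR.

In our allele, though, half the coding sequence faces the wrong way until Cre acts. A hepatocyte that has seen only Dre cannot make a complete receptor, however much it transcribes the locus. The only cells with an intact gene behind a single stop are those that have seen Cre alone, and the proposed control contains them too.

What does need matching is the knock-in. Losing one p16 copy could affect senescence and fibrosis, and activated Cre can have effects of its own. The draft is right, and I will proceed with it.

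1. I will breed triple-allele mice and p16-CreERT2; DTR littermates, balancing age, sex and cages.
2. Both groups will get the same diet, tamoxifen and toxin on the same days, so that drug exposure cannot explain a difference.
3. I will confirm in sections that p16-positive hepatocytes are depleted in triple-allele mice and persist in controls.
4. I will have collagen area scored blind to genotype, sampling the same lobes and treating each mouse as one observation.
5. I will subtract the triple-allele mean from the control mean and report the difference with its confidence interval, noting that Alb-DreERT2 is unmatched.

If the targets are gone and collagen is lower, I will read that in the ordinary way, as evidence that clearing them reduces fibrosis.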